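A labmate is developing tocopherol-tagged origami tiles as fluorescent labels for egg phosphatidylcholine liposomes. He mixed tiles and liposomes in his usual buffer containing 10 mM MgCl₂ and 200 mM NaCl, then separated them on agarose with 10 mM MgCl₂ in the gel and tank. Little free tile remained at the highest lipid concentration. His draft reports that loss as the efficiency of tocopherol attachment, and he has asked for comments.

The draft may credit tocopherol with binding caused by magnesium, which can bridge the tile's DNA to phosphatidylcholine. His NaCl does not settle the matter, because it disperses after loading while the tank keeps supplying magnesium.

He should eliminate magnesium from the tiles, liposomes, gel and running buffer alike. Dilution can leave millimolar amounts, so the tiles need five 400 µL washes on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6. After titrating with liposomes made in that solution, he should run 1.5% agarose in plain 0.5× TAE at 65 V for 90 minutes in an ice-water bath. Dividing each free-band intensity by the no-lipid value and subtracting from one gives the fraction bound.

Experience elsewhere is mixed, and the qualitative support comes from DOPC/DOPE, so egg lipid needs its own checks. Microscopy must show intact tiles after exchange, and untagged tiles must migrate normally at the top lipid concentration. A defined tagged band that shifts progressively would then support his claim.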